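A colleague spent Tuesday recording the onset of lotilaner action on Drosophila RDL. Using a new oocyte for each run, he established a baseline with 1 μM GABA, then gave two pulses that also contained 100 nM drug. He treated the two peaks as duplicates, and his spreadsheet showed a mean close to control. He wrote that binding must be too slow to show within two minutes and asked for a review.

Most people would first lengthen the exposure or preincubate. That would reveal block but leave his onset question unanswered. He should start by separating the two peaks. Under these conditions, lotilaner is expected to push the first to roughly 130% of control and lower the second to roughly 70%. Their mean looks like no effect even though the drug acts on both.

For each pulse, he should compute 100 × peak / last control peak, then do likewise for end-of-pulse current. To confirm the pattern, he needs unexposed cells, GABA around EC10 or below, five 30-second control pulses at one-minute intervals, and up to five co-applications. Fipronil should depress the first response. The inactive enantiomer, checked for chiral purity, should stay within about 10% of baseline, which helps exclude a solution-switching artifact.

Preincubation belongs in a separate potency experiment. His report should also stay within these conditions, since the evidence for early potentiation is limited and the idea that the drug moves between two sites remains untested.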